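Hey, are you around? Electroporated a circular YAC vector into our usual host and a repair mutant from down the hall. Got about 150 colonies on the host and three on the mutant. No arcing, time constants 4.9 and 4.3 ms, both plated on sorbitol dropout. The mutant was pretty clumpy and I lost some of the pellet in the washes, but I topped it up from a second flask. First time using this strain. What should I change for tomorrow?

I'd change the cell preparation first. Clumping, pellet loss and a top-up from another flask mean you probably pulsed fewer healthy, competent cells. The 4.3 ms time constant is usable, though it hints at a little more salt, especially if the top-up missed any washes.

Start several dilutions tonight so you can harvest one mutant culture in log phase, around OD600 0.8 to 1.0. Grow 100 ml to allow for losses. Ask down the hall about its full genotype, markers and temperature sensitivity, and use 25°C if in doubt. If it flocculates, a wash in 10 mM EDTA should disperse it. Follow with two cold water washes and one in cold 1 M sorbitol, spinning for five minutes at about 3,000 g and pipetting off the liquid. Match the two strains by pellet volume, since clumps make OD unreliable.

Use 40 to 50 µl of thick suspension with about 100 ng of salt-free DNA, typically at 1.5 kV, 25 µF and 200 ohms in a 0.2 cm cuvette. Add cold sorbitol immediately, recover for one to two hours in equal parts YPD and 1 M sorbitol, then wash in sorbitol and plate everything. Include the host and a no-DNA control, and allow five days.

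The other possibilities are that the pulse kills the mutant or that it maintains the vector poorly. Plate dilutions on YPD with sorbitol before and after pulsing to tell them apart. Low counts beforehand point to the preparation, while a much bigger drop than the host means trying 1.2 kV or lithium acetate. With good survival but few transformants, compare a small CEN plasmid. If that works, suspect the vector in this background, and if it doesn't, improve uptake with a 30 minute pretreatment in 100 mM lithium acetate and 10 mM DTT before the washes. If the mutant happens to be pif1-m2, include that CEN plasmid tomorrow, choosing one without telomeric sequence. Telomere repeats may hinder even a circle from establishing in that mutant, though your YAC's repeats may not have this effect.

Restreak those three colonies today and keep incubating the plate. If one holds up on selection and carries the intact vector, you may already be done.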